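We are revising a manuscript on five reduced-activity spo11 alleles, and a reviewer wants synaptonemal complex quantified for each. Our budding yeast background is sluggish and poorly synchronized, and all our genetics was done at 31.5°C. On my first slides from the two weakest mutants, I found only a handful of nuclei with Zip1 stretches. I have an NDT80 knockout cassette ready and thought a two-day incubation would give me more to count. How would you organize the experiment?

Leave the cassette in the freezer. The scarcity of Zip1 stretches may be exactly the phenotype your reviewer wants measured. Stalling cells for days can make synapsis common in a mutant that normally shows almost none, likely because residual Spo11 has longer to act. Since other alleles scarcely respond, you could publish a false ranking, with nothing odd in the wild-type sample to alert you.

I would organize the work in four stages.

**Prepare the cultures.** Use otherwise identical diploids homozygous for each allele, plus wild type, all NDT80 and free of other prophase blocks. Stay at 31.5°C to match your genetics, because cooling can weaken some alleles roughly tenfold.

**Find the harvest time.** Take pilot samples every couple of hours on either side of 15 hours. For each strain, choose the point where Red1-positive nuclei and synapsis are highest, and save slides from the points before and after.

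**Score the spreads.** Label Red1 along with Zip1. Red1 is present during prophase and lost by the first division, so let it decide which nuclei enter the count, whether or not they show Zip1. Collect at least 100 per sample, and prepare more slides if you run short. Treat a lone Zip1 line as no complex, just like an empty nucleus, since it may be a polycomplex. Two lines or more indicate partial synapsis, and lines all through the nucleus indicate full synapsis. Give the reviewer both (partial + full) / Red1-positive nuclei and full / (partial + full).

**Validate the order.** The saved slides should reproduce it, and crossover levels at 31.5°C should broadly agree. Use physical assays or spo13 dyads for that comparison, as maps from fully viable tetrads can be about twice too long in your weakest strains.

Rescue by arrest is established for long incubations in the cold, and its size at your temperature is uncertain. If that interests you, test knockouts beside these strains and report them separately.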